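Two vials of antimycin A can raise the same stress marker in heart-derived cells, yet only one halts their division. Nobody knows why these lots of a respiration inhibitor differ. Repeats from one vial merely confirm its peculiarity, so precision within a source says little about the next source.

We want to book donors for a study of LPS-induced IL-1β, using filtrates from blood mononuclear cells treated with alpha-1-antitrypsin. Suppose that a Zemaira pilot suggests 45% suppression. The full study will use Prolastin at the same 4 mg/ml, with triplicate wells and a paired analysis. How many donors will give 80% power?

The calculation assumes that an effect survives a change of manufacturer, although unspecified properties may not. The pilot product corresponds to the arresting vial, and a cohort based on it could be spent chasing an absent effect.

No number is justified yet. Unlike antimycin, though, this protein offers a marker, and probable cause, of activity: its free Cys232 thiol. Zemaira is purified with a reductant and has plenty. Thiol-poor Prolastin gives little or no suppression, the opposite of the ranking with ATP-triggered release, so a few extra donors won't compensate. Measure free thiols in the intended lot after buffer exchange, and pilot that lot. If it is inactive, obtain thiol-rich material and size the cohort from its own pilot.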